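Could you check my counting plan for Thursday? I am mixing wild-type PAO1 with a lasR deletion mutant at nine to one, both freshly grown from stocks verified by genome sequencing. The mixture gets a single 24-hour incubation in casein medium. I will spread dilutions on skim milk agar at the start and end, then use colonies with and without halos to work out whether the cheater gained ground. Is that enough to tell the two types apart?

Go ahead with the halo counts. Clearing becomes misleading after prolonged evolution on casein, when rpoS mutants can spread that still digest milk while relying on others for aminopeptidase. You are growing two verified strains for one day, which leaves new mutants no realistic opportunity to become common. A halo therefore identifies your wild type.

Score well-separated colonies, convert the counts to CFU per milliliter, and calculate m = ln(final CFU/initial CFU)/time for each strain. If m(mutant)/m(wild type) exceeds 1 across replicate cultures, the cheater gained ground.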